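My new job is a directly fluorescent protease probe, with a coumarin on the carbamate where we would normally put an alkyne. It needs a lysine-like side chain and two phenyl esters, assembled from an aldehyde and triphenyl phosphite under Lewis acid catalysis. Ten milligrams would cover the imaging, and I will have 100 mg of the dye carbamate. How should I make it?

I have to keep a nucleophile masked throughout a step that uses an acid. If the mask is itself acid-sensitive, the catalyst may expose enough reactivity to ruin the building block, taking any precious reaction partner down with the batch.

My nucleophile is the nitrogen of 5-aminopentanal. A single Boc permits cyclisation, and a second looks like the cure, but the condensation then gives 5% or less, possibly because the Lewis acid removes it again. I see no reason for a coumarin to help, so I would risk most of my dye.

I will avoid double Boc and condense 5-azidopentanal. It gives about 60–70% with simpler carbamates, including an alkynyl one, but mine needs a pilot, for which I can spare 10 mg. I will wash out inorganic azide beforehand, work behind a shield and never distil the aldehyde. Triphenyl phosphite calls for catalytic copper(II) triflate in dichloromethane, for 16 hours at room temperature. Then I will reduce with polymer-supported triphenylphosphine in THF and water for about 72 hours, filter, and check that the dye and both esters are intact before committing the rest.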